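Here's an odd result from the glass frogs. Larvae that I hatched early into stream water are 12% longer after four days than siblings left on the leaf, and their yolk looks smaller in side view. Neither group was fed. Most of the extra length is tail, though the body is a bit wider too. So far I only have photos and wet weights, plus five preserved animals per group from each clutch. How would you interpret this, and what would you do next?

Most likely the early hatchlings are turning yolk into tissue faster than their siblings. Hatching relieves the confinement and potentially limited oxygen supply of the egg, and faster development after hatching is also known in red-eyed treefrogs. A longer tail with less yolk fits that well, and requires no gain in total mass.

If their mouths and guts work, they may also be swallowing microbes or debris, even in clear water. That can accompany faster yolk use, so smaller yolk doesn't exclude it.

Water uptake is another alternative, and could explain the wider body, so wet weights won't settle it. Yolk can also look smaller as it changes shape or coils into gut. Check, too, that the leaf siblings were measured out of the capsule, along the midline and at the same scale, since a curved tail reads short.

I'd start with the photos, measuring body length, tail length, tail muscle depth and eye diameter blind to treatment. Deeper muscle and larger eyes would support real growth. Then stage both preserved groups and photograph them from below and from the side, opening the belly if opaque. Score gut coiling, yolk, foreign material and feces separately.

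Next, dissect the yolk and gut together away from the rest of the body, practicing on spares first. Remove any foreign contents, which would weigh as yolk. Dry both parts at 60 °C to constant mass, usually 24 to 48 hours, and weigh on a microbalance. Pool three or four per group within each clutch, keeping the rest intact for histology. Preservation alters mass, especially ethanol, which extracts lipid, so compare only identically stored animals and analyze the differences paired by clutch.

More body and less yolk, with an equal or slightly lower total and only yolk in the guts, would support faster conversion. Similar dry masses for both parts would point to water or shape, while a higher total would suggest feeding. Foreign material wouldn't prove that food caused the growth, but you should then report both yolk use and feeding as possible causes.

For the next run, sample at the split and on days 1, 2 and 4, checking guts before freezing animals for dry mass, to see whether the size gap precedes any ingestion. Use filtered water and log both temperatures, since a wet leaf can be cooler than a cup of water, and that alone could slow the embryos. Follow some to yolk exhaustion to see whether the leaf siblings catch up.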